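Seeing less activity from the enzyme endothelial lipase after half an hour's warming with heparin, one might decide that heparin simply blocks it. Actually, the enzyme is losing activity all along, and heparin speeds the decline, for reasons unknown. Time spent in a mixture can change the very thing being measured.

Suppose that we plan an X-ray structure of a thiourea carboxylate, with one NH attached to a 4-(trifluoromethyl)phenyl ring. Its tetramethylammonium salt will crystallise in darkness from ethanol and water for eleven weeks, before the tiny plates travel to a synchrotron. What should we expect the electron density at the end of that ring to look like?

Here too, a substance lingers in a mixture before being examined, giving any slow reaction time to deplete it. The salt stands where the enzyme did, and crystal growth replaces the warming, although no common mechanism is implied. Just as decay can be read as inhibition, an altered group could be read as a disordered one, and the wrong molecule reported.

Intact CF₃ should give three peaks or a ring of density. However, in one closely related urea salt, weeks in aqueous ethanol can convert CF₃ into carboxylic acid. Whether the thiourea follows suit needs checking. Calculate the map without terminal atoms, and look for just two peaks around a flat carbon. Before fitting any disorder, also test the mother liquor and washed crystals by mass spectrometry for a product lighter by 23.998 Da.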